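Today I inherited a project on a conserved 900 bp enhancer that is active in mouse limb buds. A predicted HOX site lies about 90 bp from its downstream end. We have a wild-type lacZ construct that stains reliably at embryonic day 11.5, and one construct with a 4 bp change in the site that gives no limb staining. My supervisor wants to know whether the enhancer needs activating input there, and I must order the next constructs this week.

My first thought is to confirm the result with more substitutions, but even several blank constructs would leave the question open. Each might disturb the local protein complex in a way that disables the entire enhancer, although the remainder could work with that region removed. The comparison that matters most is therefore substitution against removal.

I will order two different replacements covering the full motif, both preserving spacing, to guard against creating a new site by accident. I will also order truncations removing about 150 and 250 bp from the downstream end. Two endpoints help because the deeper cut may lose additional inputs. I won't rely on snipping out the motif alone, which could be another local disruption.

Everything goes in beside the wild type in our own assay, since similar truncations can behave differently between systems. I will count stained embryos among all transgenics and record location and intensity in each tissue.

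Loss with both designs would support activation, allowing for the neighbors lost by truncation. Loss with truncation alone would point to other removed sequence. Loss with neither would send me looking for redundant sites, then retesting the substitution in an active fragment lacking them.

Silent replacements with an active truncation would need explaining. I would flip a 55 bp segment around the site in both wild-type and mutant versions, then repeat with a 75 bp segment to change the junctions. If the unmutated inversion works and the inverted mutant regains expression, context-dependent disruption is supported. I shouldn't count on rescue, because its generality is unknown and the structural explanation is an inference.

The truncation could also be hiding a real activator by removing a nearby repressor. Before ruling out activation, especially if flipping restores nothing, I would mutate neighboring sites on their own and together with the HOX substitution. Raised or restored staining would suggest that repressor.

Whatever I find will describe a reporter. Calling the region dispensable for the gene itself would take an edit at the endogenous locus.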